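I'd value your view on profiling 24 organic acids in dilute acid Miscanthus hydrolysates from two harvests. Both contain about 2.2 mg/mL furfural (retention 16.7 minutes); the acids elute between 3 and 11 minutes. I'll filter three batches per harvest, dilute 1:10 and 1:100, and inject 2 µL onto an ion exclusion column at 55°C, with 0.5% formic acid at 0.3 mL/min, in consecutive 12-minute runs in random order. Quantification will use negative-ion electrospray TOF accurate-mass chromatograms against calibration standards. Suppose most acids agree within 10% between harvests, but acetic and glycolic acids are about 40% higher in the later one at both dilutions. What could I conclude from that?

The first thing I notice is that furfural takes 16.7 minutes and your runs last 12, so it will emerge about 4.7 minutes into the next injection, among the acids. Could that create a harvest difference? It is a neutral aldehyde that ionises poorly in negative mode, and its mass is far from those of acetate and glycolate, so it won't be counted as either. It might alter the ionisation of something eluting alongside it, but both harvests contain the same amount and the order is random, so that wouldn't favour one harvest. You also see the same 40% at both dilutions, despite a tenfold change in sample matrix, which argues strongly against ion suppression. I'm comfortable that it doesn't explain the result.

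Then I'd ask whether the later hydrolysates are simply more concentrated. They can't be by much, since most acids agree within 10% and furfural matches too. Similar furfural also suggests comparable hydrolysis severity. Acetic acid comes mainly from acetyl groups on hemicellulose, so more acetylated material in the later biomass is a plausible explanation, though these measurements don't establish the source of either increase.

Provided the gap clearly exceeds the scatter among your three batches, you can conclude that the later harvest's hydrolysates really contain about 40% more acetic and glycolic acid, with the rest of the measured acid profile largely unchanged.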